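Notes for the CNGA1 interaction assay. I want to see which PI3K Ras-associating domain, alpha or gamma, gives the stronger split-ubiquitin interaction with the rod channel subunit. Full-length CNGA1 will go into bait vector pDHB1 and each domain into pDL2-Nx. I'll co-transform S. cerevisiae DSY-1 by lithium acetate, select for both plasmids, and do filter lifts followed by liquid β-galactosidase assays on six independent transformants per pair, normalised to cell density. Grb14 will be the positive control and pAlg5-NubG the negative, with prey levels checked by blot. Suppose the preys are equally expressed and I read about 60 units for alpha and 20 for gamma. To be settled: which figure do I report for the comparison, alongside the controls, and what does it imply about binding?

Let's draw the bait first, because the assay depends on keeping its transcription factor out of the nucleus until ubiquitin reassembles. If a mammalian channel stayed in the cytosol in yeast, we could get signal without binding. But CNGA1 has six transmembrane segments, and pDHB1 adds an Ost4 membrane anchor at its N terminus. The channel's C terminus, carrying the reporter, faces the cytosol. It needn't reach the plasma membrane, since the ER will do. Substantial bait self-activation would also show up with Alg5-NubG, and could not readily explain why two preys differ with the same bait.

Next we ask whether background cancels. It cancels in a difference, but not in a ratio, and membrane-bound Alg5 is only an approximate blank for soluble domains. If the negative reads 2 units, the corrected ratio is 58 over 18, or about 3.2. If it reads 10, the ratio is 5. Shared background therefore cannot reverse the ranking, although a negative near 20 would leave no evidence that gamma binds at all.

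What else differs between alpha and gamma? They share the vector, tag, strain and bait, their expression is equal, and we have normalised for cell density. Folding or tag orientation could differ somewhat, but these are homologous domains fused in the same way, and we have no particular reason to attribute a threefold gap to that. The reporter does sit downstream of cleavage and transcription, so its output need not be proportional to affinity.

We report about 60 units for alpha against 20 for gamma, a roughly threefold higher β-galactosidase activity, with the spread across six transformants and the Grb14 and Alg5-NubG values alongside. Provided those controls behave, alpha interacts more strongly with CNGA1 in this assay. That supports preferential binding of the alpha domain, without implying a threefold difference in dissociation constant.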